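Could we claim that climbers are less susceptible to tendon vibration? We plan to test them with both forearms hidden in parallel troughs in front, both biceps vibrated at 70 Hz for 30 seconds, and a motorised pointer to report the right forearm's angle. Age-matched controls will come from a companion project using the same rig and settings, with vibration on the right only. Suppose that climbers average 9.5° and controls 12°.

**Best answer:** The groups are treated identically at the site you measure, but differently at its counterpart. That is harmless only if the two are read independently. Whenever perception relies partly on the mismatch between sides, identical local stimulation can produce different sensations, depending on what the other side receives.

Your controls will have a large mismatch between their biceps signals, and your climbers very little. That is expected to lower the climbers' score, so you could announce a training effect in people whose position sense is entirely ordinary.

You couldn't make the claim from those numbers. Using a pointer leaves the unjudged arm able to affect the answer. With the forearms parallel, adding vibration of the other biceps trims the extension illusion by around a fifth, or 2–3°, probably because the brain uses that mismatch. The estimate is approximate, but it could account for your whole gap.

Give both groups the same protocol, most simply right-only vibration. If you need the left vibrator for another reason, rotate everyone's left trough outward by about 90° without changing its elevation, which largely abolishes its influence. Then run left vibration on and off in both groups, with at least three randomised repeats, and compare like with like. Don't just add 2.5° to the climbers' scores, because the figure is too uncertain to use as a correction.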